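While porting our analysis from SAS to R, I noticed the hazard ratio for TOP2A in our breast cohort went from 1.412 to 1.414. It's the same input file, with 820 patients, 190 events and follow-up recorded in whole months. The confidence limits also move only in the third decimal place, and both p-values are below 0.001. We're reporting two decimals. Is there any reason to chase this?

No, this is almost certainly the handling of tied event times. SAS PROC PHREG defaults to Breslow, while R's coxph defaults to Efron, and follow-up in whole months creates plenty of ties. Both results round to 1.41, and your conclusion is the same.

If you want confirmation for the port, add ties = "breslow" to the coxph call, which should give 1.412. I'd keep Efron, the better approximation, unless you need to match previously reported SAS results. Take all final numbers from one program, since a confidence limit could round differently, and name the ties method in your methods section.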